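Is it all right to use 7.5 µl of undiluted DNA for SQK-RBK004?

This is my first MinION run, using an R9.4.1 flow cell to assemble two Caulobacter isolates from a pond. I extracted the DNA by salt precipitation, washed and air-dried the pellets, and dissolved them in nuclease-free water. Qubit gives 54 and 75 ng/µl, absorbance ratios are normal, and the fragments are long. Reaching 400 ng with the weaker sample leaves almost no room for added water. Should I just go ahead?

Yes, use the volume that gives you 400 ng.

A large extract volume matters when the liquid carries something that interferes with the transposase reaction. The case to remember for this kit is Qiagen EZ1 elution buffer, which is reported to cause inhibition at more than 2 µl per reaction. That claim is not well established, nor is the suggestion that sodium azide causes it. Someone with those eluates would hold the volume at 2 µl, or test several volumes against a bead-cleaned control.

You dissolved your pellets in nuclease-free water, the same liquid the protocol uses for topping up. Filling the input with your extract is therefore fine.

1. Calculate the volume as 400 divided by the concentration in ng/µl. The most that fits is 7.5 µl.
2. For the weaker isolate, pipette 7.4 µl and add 0.1 µl of water. In practice, taking 7.5 µl of extract is easier and gives 405 ng.
3. For the stronger isolate, pipette 5.3 µl and add 2.2 µl of water.
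4. Give each its own barcode and continue with the standard instructions, flicking the tubes to mix. Your extracts need no extra purification beforehand, and additional handling can lose or shear DNA.
5. Collect at least 50× for each isolate. Multiply the expected genome size by 50 to get the target, so a 4 Mb genome needs about 200 Mb of reads.
6. Inspect the barcodes separately, because a good total can hide one weak sample. Expect difficulty closing the chromosome if depth is under about 30×, reads average less than 2 kb, or read N50 is below roughly 3 kb.
7. Assemble with Flye. If the reads look good but the chromosome is not circular, run a different assembler before repeating any bench work. Long repeats can keep a genome open even when the library is sound.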